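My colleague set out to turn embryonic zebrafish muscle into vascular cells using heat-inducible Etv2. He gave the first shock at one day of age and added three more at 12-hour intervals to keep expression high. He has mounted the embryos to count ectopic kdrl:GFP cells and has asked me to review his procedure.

This schedule will probably leave nothing ectopic to count. Etv2 normally acts transiently, and four inductions can wipe out the strong response that one produces, even though kdrl is its own target. He should restart with a single shock at 24 hours. Since the evidence is only qualitative, he should run two-shock and four-shock groups beside it, include heated siblings lacking inducible Etv2, and image everything at 72 hours. Cultured human cells can convert under days of continuous ETV2, so there he should also try sustained induction, with and without withdrawal.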